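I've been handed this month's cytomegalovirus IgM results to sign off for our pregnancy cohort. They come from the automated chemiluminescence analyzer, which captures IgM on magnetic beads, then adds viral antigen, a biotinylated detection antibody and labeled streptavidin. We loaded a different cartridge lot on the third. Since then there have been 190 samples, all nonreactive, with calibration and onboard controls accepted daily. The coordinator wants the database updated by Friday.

What would I see if the antigen in those cartridges were dead? Every patient would be nonreactive, just as in a quiet month. Would the onboard controls warn me? That depends on what they are. Specific IgM serum would go dark too. Biotinylated IgM would stick to the beads, pick up streptavidin and glow as usual, with no need for antigen or detection antibody. Beads change nothing about that logic.

I don't know which kind this manufacturer uses, so I'll ask. More urgently, I need to see whether anyone ran an independently confirmed CMV IgM serum with these patients. If nothing tested the full chain, all 190 stay marked unverified.

In that case I'll try the lot on 8 to 10 known sera, from negative through weak to strong, beside the old cartridges if any remain. Then I'll repeat the cohort samples with a confirmed weak positive and a negative in each run, since success today can't certify an earlier run. Wherever that positive is missed, I'll reject the run and send the samples out. Friday may have to slip.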